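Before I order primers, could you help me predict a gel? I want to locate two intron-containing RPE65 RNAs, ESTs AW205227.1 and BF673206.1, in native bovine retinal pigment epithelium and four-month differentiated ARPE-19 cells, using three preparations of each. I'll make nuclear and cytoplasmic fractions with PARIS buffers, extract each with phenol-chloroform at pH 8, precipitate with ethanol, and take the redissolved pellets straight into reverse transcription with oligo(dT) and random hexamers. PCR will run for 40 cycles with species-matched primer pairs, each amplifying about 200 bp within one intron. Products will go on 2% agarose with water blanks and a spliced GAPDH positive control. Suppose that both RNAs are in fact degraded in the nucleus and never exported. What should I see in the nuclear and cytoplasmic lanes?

A primer pair lying within one intron gives the same product from genomic DNA as from cDNA of an intron-containing RNA, so the question is whether DNA reaches the PCR. Here it will. At pH 8, DNA stays in the aqueous phase with RNA, ethanol precipitates both, and there is no DNase step.

The nuclear preparation will contain plenty. The cytoplasmic one will contain much less, but some nuclei always break or carry over. As a rough illustration, leakage from just 0.1% of a million cells supplies about 2,000 copies of the locus, and 40 cycles can reveal a few tens of copies. Your controls won't expose this, because water blanks contain no sample and spliced GAPDH only confirms that reverse transcription and PCR worked. All three preparations will share the problem.

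Treat both fractions with DNase, preferably after acid phenol extraction, and run each without reverse transcriptase as well. Also check leakage with a nuclear RNA such as an unspliced housekeeping transcript, ideally by qPCR. With clean fractions, your hypothesis predicts a reverse-transcriptase-dependent nuclear signal and little or none in the cytoplasm.

As the protocol stands, expect a band of about 200 bp in the nuclear lanes and very probably in the cytoplasmic lanes too, perhaps fainter, for both targets in both cell sources. It will look like export even though neither RNA left the nucleus.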